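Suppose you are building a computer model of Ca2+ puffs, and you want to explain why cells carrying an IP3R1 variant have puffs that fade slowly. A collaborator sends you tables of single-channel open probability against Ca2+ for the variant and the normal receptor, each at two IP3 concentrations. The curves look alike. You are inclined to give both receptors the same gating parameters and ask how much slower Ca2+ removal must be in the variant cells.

Tables like these come from patches bathed in a chosen solution, often one with 5 mM ATP and no magnesium because it gives plentiful openings. Cells hold most of their ATP as Mg-ATP, leaving ten to a hundred times less free, and the free form tunes Ca2+ sensitivity. Saturating it can erase a variant's inhibition defect at both IP3 concentrations. Your model would then blame pumps for a fault in the channel.

So request Mg-free recordings at 100 µM ATP, near the EC50, with 1 µM IP3. Ask for measured free Ca2+ from 0.05 to at least 300 µM, with the decline above 10 µM well sampled. Retain 5 mM ATP as a separate condition.

Fit each limb with Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), where Po is open probability, the A terms are plateaus, K is the midpoint and p is the slope. Constrain your model with the low-ATP fits before touching Ca2+ removal. Don't build in a second inhibitory site exposed by ATP as though it were established, because that explanation is untested.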